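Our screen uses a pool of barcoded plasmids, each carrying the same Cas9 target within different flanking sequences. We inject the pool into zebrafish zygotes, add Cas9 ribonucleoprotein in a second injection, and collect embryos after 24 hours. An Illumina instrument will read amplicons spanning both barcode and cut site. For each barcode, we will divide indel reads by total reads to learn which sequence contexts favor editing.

Build the library from nuclei purified through sucrose, and use roughly double your genomic ribonucleoprotein dose.

To see why, let a barcode have n nuclear copies, edited at rate p, and c cytoplasmic copies, which probably escape editing. Ignoring errors, reads from intact embryos give:

indel fraction = p × n / (n + c).

Read depth appears nowhere in this expression. More sequencing only measures the diluted value more precisely, and when c dominates, that value may approach the error background. Removing c brings it toward p.

Pestle 20 washed, dechorionated embryos in 20 µL of cold pH 7.6 buffer containing 20 mM HEPES, 100 mM glycine, 125 mM NaCl and 5 mM MgCl₂. Collect the solids at 10,000 × g and disperse them in 200 µL of buffer. Slip 200 µL of 1 M sucrose in PBS underneath and centrifuge at 5,000 × g, then repeat this cushion. Run every spin for 8 minutes at 4°C, and extract only the final pellet.

The size of c is not established, and pooled designs need their own check. Sequence the first supernatant too, expecting a lower indel fraction there.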